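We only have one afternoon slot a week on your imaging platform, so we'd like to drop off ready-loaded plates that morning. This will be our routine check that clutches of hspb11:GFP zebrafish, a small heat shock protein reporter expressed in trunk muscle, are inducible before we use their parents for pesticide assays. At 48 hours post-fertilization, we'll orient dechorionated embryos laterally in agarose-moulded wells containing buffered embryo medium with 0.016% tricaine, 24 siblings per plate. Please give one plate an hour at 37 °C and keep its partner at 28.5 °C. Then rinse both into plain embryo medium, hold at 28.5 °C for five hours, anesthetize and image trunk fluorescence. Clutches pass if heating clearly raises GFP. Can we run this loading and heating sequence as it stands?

Let's follow the embryos through the day. They're loaded in the morning and heated in the afternoon, so they spend several hours in tricaine, including the whole induction period. That's a standard dose in buffered medium, and at 48 hours they get oxygen largely by diffusion, so I'd expect them to tolerate the wait. Five hours afterwards is also enough for GFP to be made and mature.

But what is the tricaine doing to the tissue you're reading? It blocks sodium channels and silences the motor drive to trunk muscle within minutes. And hspb11 responds to muscle activity and the associated calcium signals, which is why it's useful for pesticides that cause hyperactivity. Heat might induce it directly through heat shock factor, but any part of the response that needs working muscle would be suppressed. Rinsing restores activity only once the heat is gone. I don't know how large that part is, and the unheated partner can't tell us, since a blocked response and a poor clutch would look alike. You could end up rejecting good parents.

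Does the early anesthesia buy anything in return? It holds them on their sides, but after a rinse and five hours awake, many will need repositioning anyway. So you'd be taking that risk for very little.

Then there's the hour of heating. A plate holding tens of millilitres of agarose and medium can take half an hour or more to approach 37 °C in air, which would use up much of the pulse. Contact with water should cut that to minutes.

I'd change the sequence, then. Bring both plates in plain embryo medium, give the heated one its hour in a 37 °C water bath, and keep the five-hour recovery. Add tricaine and orient the embryos only just before imaging.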